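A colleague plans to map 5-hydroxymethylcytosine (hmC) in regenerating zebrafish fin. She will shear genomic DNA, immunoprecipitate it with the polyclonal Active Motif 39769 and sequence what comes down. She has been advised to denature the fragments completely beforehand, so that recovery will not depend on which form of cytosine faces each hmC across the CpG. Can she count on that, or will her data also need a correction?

She can count on it. Standard immunoprecipitation of fully denatured DNA needs no correction for the opposite cytosine, because the partner strand is gone by the time the antibody arrives.

The advice has a good basis. On short duplexes, this polyclonal binds hmC facing methylcytosine (mC) or another hmC, but barely binds hmC facing unmodified C. It also barely binds mC/mC, so the usual cross-reactivity control looks clean while a whole class of sites goes unseen. The bias has not been established for native genomic DNA, and she would have to check her reagent if she wanted to use double-stranded fragments. Her map does not require them.

The sequencing will show which regions are enriched for hmC, although it will not say which cytosine originally sat opposite each one. That is enough for her question.

I would approve the plan. She should heat the sheared DNA until it is fully denatured, typically for ten minutes at 95°C, chill it at once on ice, and only then add the antibody.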